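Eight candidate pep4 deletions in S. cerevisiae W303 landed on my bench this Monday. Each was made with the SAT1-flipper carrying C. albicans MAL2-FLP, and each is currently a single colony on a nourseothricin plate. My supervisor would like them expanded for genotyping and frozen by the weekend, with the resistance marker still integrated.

I will expand all eight on YPD agar containing 10 or 75 µg/mL nourseothricin, checking that the dose stops unmodified W303. Yeast with this flipper grows badly in liquid containing the drug, so overnight tubes might persuade me to throw away real deletions. Without selection, leaky FLP expression could leave me freezing cells that have shed the marker.

Streaks started today at 30 °C should give colonies by Thursday. I will patch those on fresh selective plates, then harvest a day or two later directly into water for genotyping and 15% glycerol for freezing.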